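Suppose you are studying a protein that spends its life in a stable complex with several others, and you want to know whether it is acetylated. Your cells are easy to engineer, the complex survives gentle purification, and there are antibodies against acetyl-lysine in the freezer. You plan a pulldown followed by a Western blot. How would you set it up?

Most people tag the protein they care about. But a terminal tag, apparently even a tiny one, can suppress its acetylation while the cells look healthy, giving you a false negative. So leave your target untagged. Tag a stable partner that runs elsewhere on the gel, purify the intact complex, and divide the acetyl signal at the native target's band by the amount of target recovered. The evidence here comes from one protein, yeast Shs1, and yours may tolerate tagging. Find out by comparing tagged and untagged forms before trusting a fusion.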